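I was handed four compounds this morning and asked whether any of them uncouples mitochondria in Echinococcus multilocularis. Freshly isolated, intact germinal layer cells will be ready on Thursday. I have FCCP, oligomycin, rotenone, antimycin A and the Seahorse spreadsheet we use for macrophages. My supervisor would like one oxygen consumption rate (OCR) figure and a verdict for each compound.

The natural first move is to reuse the spreadsheet, which subtracts whatever survives rotenone plus antimycin A. But these cells can ignore that pair while still responding to FCCP. I could erase real mitochondrial respiration and end up dividing by noise.

Only one laboratory has described this, and the cause is unknown, so I will pilot the pair against vehicle and prove the stocks on our macrophages. A clear drop to a plateau in the parasite cells would let me keep the correction. Without a response, both the injection and the subtraction go.

In that case I will record baseline, add oligomycin to 1.5 µM, and give separate wells candidate, FCCP or matched DMSO. From the readings flanking that addition, I will calculate (OCR after − OCR before) / OCR before, provided the earlier rate comfortably exceeds my cell-free wells. Each compound needs its own titration and at least three independent experiments.

My verdicts will also wait for TMRE imaging, since an uncoupler should dim the aggregates as well as raise their OCR.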